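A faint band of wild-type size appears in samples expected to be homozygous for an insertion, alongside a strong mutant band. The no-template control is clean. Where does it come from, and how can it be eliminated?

The likeliest source is a little wild-type DNA in the samples, carried over on punches, forceps or pestles, or splashed between tubes. A clean no-template control argues against contaminated PCR reagents, but it never went through extraction. Re-extract a few affected individuals using disposable tools, or ones cleaned with 10% bleach and rinsed well, since ethanol does not destroy DNA. Include an extraction blank, use filter tips, and work away from PCR products.

Run the wild-type and insertion reactions separately for about 28 to 30 cycles, comparing old and new extracts with a known heterozygote, a wild type and, if available, a confirmed homozygote. Load 5 to 10 µl and leave a gap beside the wild type to exclude spillover. If only the old extracts give the band, they were contaminated.

If the band becomes as strong as the heterozygote's, the samples are probably heterozygous, though sequence it first if your locus has close copies. In a three-primer reaction, the insertion product can outcompete the wild-type one, especially if it is shorter, so keep the reactions separate.

If it persists in every fresh extract, including the confirmed homozygote, suspect priming on a related gene or another similar sequence, especially in a polyploid. Even primers that give a clean read from wild-type DNA can amplify a same-sized copy in homozygotes, where no intact target competes for them. Sequence the band from the affected samples themselves. If it is off target, raise the annealing temperature by 2 to 4 °C or redesign the primers with their 3′ ends on bases unique to your locus. Check that homozygotes lose the band while heterozygotes keep it.

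Should a faint band's sequence match your locus, consider a mixture of cells. An active DNA transposon can excise in some cells, often leaving a small footprint, and cleaner technique will not remove that band. Maternal tissue, such as seed coat, can also contribute a wild-type allele, so sample a tissue free of it.

For anything still ambiguous, genotype about 20 offspring from selfing or a cross to wild type. All should carry a stable insertion if the parent is homozygous, whereas a heterozygote gives about a quarter or a half without it, respectively.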